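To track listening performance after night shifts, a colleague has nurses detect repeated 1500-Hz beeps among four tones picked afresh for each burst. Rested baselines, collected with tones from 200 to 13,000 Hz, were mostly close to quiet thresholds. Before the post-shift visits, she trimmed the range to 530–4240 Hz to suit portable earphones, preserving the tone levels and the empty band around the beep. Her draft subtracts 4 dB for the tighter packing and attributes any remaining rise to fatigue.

Retest the rested nurses with both ranges interleaved before attributing anything to fatigue. Drawing every tone from three octaves around the beep makes it much harder to pick out, which a packing correction ignores. That alone could add roughly 20 dB, especially in nurses who started near quiet. The size is uncertain, so measure it. Start the staircases above each nurse's threshold for equivalent maskers within a third of an octave of the beep, since masking may become that strong. Then compare rested and post-shift thresholds using the same range and earphones.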